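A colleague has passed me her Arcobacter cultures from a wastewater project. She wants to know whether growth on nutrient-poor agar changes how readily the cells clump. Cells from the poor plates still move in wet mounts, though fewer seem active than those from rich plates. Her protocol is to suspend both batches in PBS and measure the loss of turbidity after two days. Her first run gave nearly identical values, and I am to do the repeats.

Simply repeating this could give me a very reproducible false negative. Fewer active swimmers might mean partly impaired flagella. In Campylobacter jejuni, that kind of impairment can leave settling unchanged in PBS and plain Mueller-Hinton broth, yet reduce it in the same broth with 0.002% Tween-20. The time to look is 24 hours, as the difference can vanish by 48.

I cannot assume this carries over to Arcobacter, and the evidence is slim even in C. jejuni. I will therefore pilot both batches in all three liquids. Each gets triplicate glass tubes of 5 mL at an OD600 of 1.0, with 10 µL of 1% Tween-20 where needed. They will stand untouched at room temperature apart from sampling the top 1 mL at 0, 24, and 48 hours. I will compare 100 × (initial OD − later OD) / initial OD.

If everything clears within a day, I need separate tubes for earlier readings. After that I will lock the conditions, repeat with new cultures, and send her the results from every medium.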